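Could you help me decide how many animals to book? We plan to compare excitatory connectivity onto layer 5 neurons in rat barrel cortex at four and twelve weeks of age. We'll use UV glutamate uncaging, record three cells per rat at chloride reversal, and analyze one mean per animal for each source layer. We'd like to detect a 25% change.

Treating cells from one rat as independent is the usual concern, but your animal means take care of that.

Before counting rats, consider that your stimulus drives both the pathway and its faster opponent. The readout then depends on their balance, and replication only makes a biased difference more precise.

In mice, parvalbumin (PV) interneurons fire first after uncaging and probably suppress presynaptic spikes, hiding more input in some layers than others. I suspect rats are similar. If inhibition changes with age, you could mistake that for rewiring.

Book a pilot at both ages first, using brief PV silencing to expose hidden input without the epileptiform bursts caused by GABA-A blockers. You'll need halorhodopsin targeted to rat PV cells, for example through a PV-Cre line, with 2–4 weeks for expression. Verify comparable coverage and spike suppression at each age. Map every cell with and without 593 nm light, from 7 ms before to 60 ms after the flash. Compare the ratios by layer and age, then calculate your numbers from the between-animal variance of the silenced maps.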